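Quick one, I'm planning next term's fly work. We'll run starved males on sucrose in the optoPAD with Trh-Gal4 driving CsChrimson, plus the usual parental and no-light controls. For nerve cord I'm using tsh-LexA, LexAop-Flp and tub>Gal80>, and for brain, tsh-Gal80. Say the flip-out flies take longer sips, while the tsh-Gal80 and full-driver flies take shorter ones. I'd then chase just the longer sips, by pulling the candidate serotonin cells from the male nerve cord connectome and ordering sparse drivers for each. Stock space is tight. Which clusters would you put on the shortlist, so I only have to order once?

The shortlist depends on whether the longer sips really come from the nerve cord. Parental and no-light controls cover most background and light effects, and opposing brain and cord pathways are plausible, with the brain dominating in the full driver.

But do these two genotypes divide the driver cleanly? Suppression by tsh-Gal80 needs enough repressor around the time of testing. The flip-out needs just one excision, in a cell or any ancestor, during roughly ten days of development plus adult life. Brief or weak tsh-LexA expression in one neuroblast could permanently unlock its descendants. The flip-out flies can therefore express CsChrimson in brain cells that have no adult tsh expression.

There are only about a hundred serotonin neurons in the central brain, and a few in the subesophageal zone, close to the circuits controlling the proboscis and pump, could be enough to alter sips. Do the shorter sips with tsh-Gal80 exclude that? I don't think so, because a small lengthening subset could be overridden when the rest of the brain population fires. The nerve cord interpretation needs exactly the same masking to explain the full driver. Behavior alone cannot locate these cells, and a cord connectome search would miss brain-resident candidates.

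I can't say that brain labeling is more likely than not, but it is a substantial risk for a single order. I would shortlist no clusters until I had stained brains and cords from about ten males of the exact flip-out genotype for the CsChrimson tag and serotonin, ideally after recording their sips. If brain cell bodies are unlabeled, order drivers for the consistently labeled thoracic cells, prothoracic first, then the abdominal group. If brain cells recur, especially subesophageal ones, they belong in that same order.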